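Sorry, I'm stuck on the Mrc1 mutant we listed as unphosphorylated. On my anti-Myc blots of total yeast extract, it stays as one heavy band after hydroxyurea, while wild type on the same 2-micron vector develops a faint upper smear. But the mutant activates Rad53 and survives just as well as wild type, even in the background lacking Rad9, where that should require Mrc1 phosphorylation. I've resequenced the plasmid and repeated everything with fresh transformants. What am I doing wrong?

Probably nothing at the bench. My best bet is that the mutant is still phosphorylated, below what your blot can detect. Even wild type gives only a faint smear, so a modest reduction could make it invisible. Phosphorylation also needn't cause a shift, and with 2-micron overexpression a tiny modified fraction could fully activate Rad53. For now, list it as "no detectable shift."

First, if you haven't already, test empty vector in the same rad9 strain. If Rad53 still activates, check for chromosomal MRC1, a retained covering plasmid or intact RAD9. A true mrc1 rad9 double deletion normally needs help, such as deleting SML1, to survive.

Then immunoprecipitate Myc-tagged mutant and wild type, before and after 90 minutes in 200 mM hydroxyurea, starting with about 10 mg of total protein and using phosphatase inhibitors. Blot half with anti-phospho-SQ/TQ and half with anti-Myc to check recovery, and include a lambda phosphatase control. A reproducibly induced, phosphatase-sensitive signal at Mrc1's size settles it, however weak. A blank only counts if wild type responds and recovery is comparable. Even then it's less conclusive, so fall back on mass spectrometry, paying attention to any remaining SQ/TQ sites.

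Meanwhile, express both alleles from the native promoter, integrated or on a CEN plasmid, alongside mrc1-AQ, which lacks all those sites. Repeat the survival assay and sample Rad53 at 15, 30, 60 and 90 minutes, since an endpoint can hide a delay. If the mutant now fails, overexpression was masking its defect. If it works while AQ fails, the sites you removed aren't essential for signalling.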